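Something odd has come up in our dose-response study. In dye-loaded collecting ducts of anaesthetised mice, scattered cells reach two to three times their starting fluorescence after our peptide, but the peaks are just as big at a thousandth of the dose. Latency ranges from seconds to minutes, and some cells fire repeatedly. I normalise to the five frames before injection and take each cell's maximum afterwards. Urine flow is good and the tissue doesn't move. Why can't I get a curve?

My best bet is that you are measuring spontaneous calcium activity, and the analysis is turning it into a response. Some cells in free-flowing collecting ducts reach two to three times their resting fluorescence unprompted, probably through flow-driven ATP release. Scattered cells, widely varying latencies and repeated firing all fit. Five frames will usually catch a cell at rest, while the maximum over minutes will catch any transient it happens to produce, whatever you injected.

There are three possibilities worth separating, in this order:

1. The events are spontaneous or triggered by the injection. Record equal periods, say five to ten minutes, before and after vehicle, and run your existing analysis on them. Check that the dye signal stays stable that long. If you have longer baseline movies already, try a pretend injection time today. Similar peaks would show that your current measure cannot detect a peptide effect.

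2. The peptide works, but dose changes the frequency of events or the number of cells recruited. Calcium spikes are often close to all or none, so their height can stay constant. Measure mean signal and events per cell per minute, subtracting the matched baseline values. The fraction of active cells is less reliable, because poorly loaded cells look silent. Use a low percentile of each trace as resting fluorescence and one fixed threshold, such as three to four standard deviations of the noise for several frames.

3. Your lowest dose is already maximal, or the dye is saturating. If activity exceeds vehicle equally at every dose, go down in further tenfold steps with fresh tubing. If peaks are flat-topped, check for clipped pixels and try a lower affinity indicator.

For the next attempt, give vehicle and then four or five doses at the same small volume and slow rate, imaging at 1 to 2 Hz with constant, low power. Prime the catheter so that dead space does not delay delivery, and use one dose per mouse if the receptor desensitises. Track luminal diameter as a rough guide to flow, since a peptide that alters urine flow could change calcium indirectly. Treat the mouse as the replicate.

A receptor antagonist should remove any real increase. If background activity still swamps it, get the curve from isolated collecting ducts and confirm one or two doses in vivo.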